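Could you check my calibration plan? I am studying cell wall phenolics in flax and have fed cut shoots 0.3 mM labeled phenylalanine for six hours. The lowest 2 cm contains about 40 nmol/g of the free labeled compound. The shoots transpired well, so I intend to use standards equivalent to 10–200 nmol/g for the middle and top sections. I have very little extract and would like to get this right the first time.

Upper sections receive only what the lignifying base lets past, and feeding appears to increase its consumption. Good transpiration therefore does not ensure much free label higher up, and your lowest standard may exceed your samples.

Center the curve near 40/20 = 2 nmol/g and span roughly 0.1–60. That factor comes from limited Arabidopsis evidence, so check it in flax. Feed a spare shoot, measure labeled and unlabeled phenylalanine in rinsed, consecutive 2 cm pieces, and adjust the range before using your scarce extracts.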